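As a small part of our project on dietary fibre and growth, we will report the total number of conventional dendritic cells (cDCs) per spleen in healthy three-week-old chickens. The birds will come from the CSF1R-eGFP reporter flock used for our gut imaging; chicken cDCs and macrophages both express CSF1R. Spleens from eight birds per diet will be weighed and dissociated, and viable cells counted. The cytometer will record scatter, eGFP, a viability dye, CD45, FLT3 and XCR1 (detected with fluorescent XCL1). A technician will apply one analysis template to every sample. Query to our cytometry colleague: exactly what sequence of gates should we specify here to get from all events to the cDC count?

It helps to ask what each marker actually separates. Because both macrophages and cDCs express CSF1R, green fluorescence cannot tell them apart. A reporter is also only a proxy for its gene, so requiring eGFP risks losing dim cDCs from both diets without gaining specificity. High FLT3 together with XCR1 identifies the recognized chicken splenic cDC population directly.

In a mouse, requiring XCR1 would discard a large second cDC subset. That scheme does not transfer neatly to chickens, where XCR1-positive cells dominate. Accepting every FLT3-positive cell could instead add precursors and plasmacytoid cells, particularly in young birds. Macrophages and thrombocytes should fall outside the double-positive gate, so neither needs a separate exclusion.

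Now follow the sample to the counter and the cytometer. Chicken red cells have nuclei and can be counted as viable cells, yet the CD45 gate removes them. Multiplying that count by a percentage of CD45-positive cells would inflate every result, and comparing diets would not reveal the error. The count and the fraction must describe the same population. Spleen weight is needed for scaling only if you dissociate a portion.

Gate on stable acquisition time, broad scatter excluding debris, singlets, viable cells, CD45-positive cells, then FLT3-high XCR1-positive cells, with no eGFP requirement. Divide that final number by all viable singlets and multiply by the whole-spleen viable count, including red cells in both. I am reasonably confident in this definition; report it as XCR1-positive cDCs recovered per spleen.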